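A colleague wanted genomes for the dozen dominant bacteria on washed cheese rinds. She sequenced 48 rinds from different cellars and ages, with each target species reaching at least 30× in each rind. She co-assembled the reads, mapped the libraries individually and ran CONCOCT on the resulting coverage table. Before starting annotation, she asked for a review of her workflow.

Clustering log coverage with CONCOCT is the standard approach, and its weakness lies near zero. When a fixed budget is spread until samples provide only 1–2×, sampling noise and added pseudocounts distort the profiles, particularly for short contigs. That calls for fewer, deeper samples or a multinomial model of raw counts.

Her targets, however, reach 30× in every rind. At that depth pseudocounts barely affect the logarithms, and the 48 rinds supply well-measured abundance contrasts. Dropping samples would discard useful information, and sparse counts give her no reason to change binners.

She should proceed with CONCOCT, retaining one coverage column per rind. Next she should estimate completeness and contamination from single-copy genes and see whether the contigs in each bin agree taxonomically. Close strains deserve attention because they may remain merged at any depth. Reports on how sampling design affects binning differ between labs, so these checks on her own bins should have the final word. Those that pass are ready for annotation.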